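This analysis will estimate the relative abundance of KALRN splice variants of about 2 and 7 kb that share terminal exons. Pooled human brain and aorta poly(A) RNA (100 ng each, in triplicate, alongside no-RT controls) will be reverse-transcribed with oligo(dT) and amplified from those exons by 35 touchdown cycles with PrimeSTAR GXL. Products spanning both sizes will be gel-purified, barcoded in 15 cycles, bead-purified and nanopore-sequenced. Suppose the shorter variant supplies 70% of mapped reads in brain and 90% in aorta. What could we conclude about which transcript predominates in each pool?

Your read fractions reflect the starting RNA only if both variants pass through the workflow equally well, and PCR selects for length as it amplifies. GXL can copy 7 kb, but the 2 kb product competes for the same primers and is completed more reliably. Over 50 total cycles, an advantage of roughly 1.7% per cycle turns an equal mixture into 70% short, and 4.5% turns it into 90%. Both are quite plausible, even allowing for a plateau.

The other steps probably add to this. Poly(A) selection and oligo(dT) priming retain 3′ fragments, but only cDNA reaching the far primer site amplifies, so breaks and incomplete reverse transcription preferentially remove the long variant. Gel recovery and nanopore loading also tend to favour 2 kb, while ordinary bead cleanup should retain both.

You therefore could not tell which transcript predominates in either pool. Both are present, given correct junctions and clean controls, but the long one could be the majority in each. Even aorta's apparent enrichment for the short form assumes similar RNA integrity and amplification bias. I would use random-primed cDNA and digital PCR, with short, similarly sized amplicons across variant-specific junctions. Known mixtures of both full-length RNAs, carried through your workflow, would measure its bias.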